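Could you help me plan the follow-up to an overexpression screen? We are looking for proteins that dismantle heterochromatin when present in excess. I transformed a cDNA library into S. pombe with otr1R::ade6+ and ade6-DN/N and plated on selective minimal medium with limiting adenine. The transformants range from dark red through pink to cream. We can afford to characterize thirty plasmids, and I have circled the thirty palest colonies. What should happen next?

Choose the thirty again once you have a reference for complete loss, because its color depends on the endogenous ade6 allele. A clr4∆ strain has no H3K9 methylation and looks almost white with ade6-m210, yet it is clearly pink with ade6-DN/N. Your circles may exclude the plasmids you want.

1. Put empty vector into the parent and a clr4∆ reporter strain carrying ade6-DN/N. Grow both on your screening medium for the same time and at the same temperature as the library. The color evidence is qualitative, labs disagree, and it may not carry over to overexpression on minimal medium, so let this plate set your target.

2. Spend your thirty places on transformants that resemble that clr4∆ control. This choice matters most. If the control is pink, leave the reds and creams. Extra whiteness can reflect disturbed chaperones, such as Hsp90 or Mas5, or altered RNA polymerase II transcription. It can even reflect silencing of the pigment pathway gene ade5 while the reporter stays off. Save creams separately only if unconventional regulators interest you, and test their reporter RNA by RT-qPCR.

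3. Restreak next to both controls. Move very slow or temperature-sensitive growers down the list, as these are traits of chaperone mutants on rich medium. Do not reward strong growth without adenine, where chaperone mutants outgrow clr4∆.

4. Measure tlh or cenH transcripts by RT-qPCR. General heterochromatin loss raises them strongly. An RNAi defect also gives pink colonies but leaves these transcripts largely silent.

5. Finish with H3K9me2 ChIP at native dg and tlh, normalized to act1. Complete loss gives background at both, whereas an RNAi defect leaves roughly a third to a half of the dg signal and preserves tlh. ChIP at the reporter cannot separate the two, since both lose the mark there.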